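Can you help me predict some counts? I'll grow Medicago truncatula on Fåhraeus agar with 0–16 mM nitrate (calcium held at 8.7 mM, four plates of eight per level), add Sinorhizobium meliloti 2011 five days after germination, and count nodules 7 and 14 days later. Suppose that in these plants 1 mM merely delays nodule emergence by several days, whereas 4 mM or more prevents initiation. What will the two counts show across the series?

The first count mainly reports how quickly nodules emerge, while the second better reflects whether they form at all. Without nitrate, Medicago usually shows small nodules within about a week of inoculation, so a delay of several days will remove most of the day 7 count but much less of the day 14 count. A block on initiation will empty both.

Different nitrate levels could also change seedling vigour before inoculation, but that would have to leave roots nearly unable to nodulate to explain this pattern. Five-day-old seedlings still draw heavily on seed reserves, calcium is constant, and a few millimolar nitrate generally supports better growth than none. Modest differences in root length may shift counts slightly, but they will not turn several nodules into zero.

Average the eight plants on each plate and use the four plates as replicates. As a rough guide, expect one to three nodules per plant without nitrate at day 7, rising to perhaps four to eight by day 14. At 1 mM, expect few or none at day 7, followed by a count near or somewhat below the control at day 14, with smaller, younger nodules. From 4 to 16 mM, expect essentially none on either day.

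The day 7 series will therefore drop sharply by 1 mM, whereas the day 14 series will stay high through 1 mM and fall to zero by 4 mM.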